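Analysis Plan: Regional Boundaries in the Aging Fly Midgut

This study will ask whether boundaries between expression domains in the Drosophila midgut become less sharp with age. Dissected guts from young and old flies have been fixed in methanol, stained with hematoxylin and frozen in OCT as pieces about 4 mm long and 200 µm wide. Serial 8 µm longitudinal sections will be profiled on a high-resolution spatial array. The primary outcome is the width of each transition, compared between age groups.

Specimen orientation will be controlled before any widths are estimated. A gut that froze obliquely passes out of each section partway along, which can truncate a domain or mimic a boundary. A 2° incline would remove about two thirds of the full-length sections, even with the block face aligned.

Every gut will therefore be re-embedded on an OCT base previously faced on the cryostat chuck. The head angle will remain locked and the chuck's rotation marked. Each piece will be cleared of old medium while cold, laid in continuous contact with the base, covered with chilled OCT and frozen immediately, leaving the base unmelted. After retraction, reseating and temperature equilibration, all tissue sections will be collected.

Widths will be fitted only for guts whose two ends appear within a few sections of each other. Traveling profiles or separate islands will be logged as probable tilt or bowing.

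Because this handling has little validation, a pilot will compare RNA integrity in pooled sections from re-embedded and directly mounted spare guts.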